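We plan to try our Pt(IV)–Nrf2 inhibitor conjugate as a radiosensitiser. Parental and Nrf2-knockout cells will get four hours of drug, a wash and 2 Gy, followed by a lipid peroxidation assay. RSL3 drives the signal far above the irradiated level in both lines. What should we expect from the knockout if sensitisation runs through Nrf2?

The obvious fear is a saturated assay, but your RSL3 response disposes of that. What remains is that one gene both supplies the target and helps maintain the conditions that unlock the drug. Removing such a gene can lower the active dose without any change in what you pipette.

You would expect less sensitisation in the knockout, then, but could see that even if platinum does all the work. Nrf2 loss may slow Pt(IV) reduction, leaving less of either payload free when you irradiate, and you'd overrate Nrf2's contribution. Findings differ among labs, so test this in your cells.

A flat result won't establish mechanism, even from an elevated baseline. Glutathione is no guide either, as reduction can depend on protein cysteines. Irradiate a matched free cisplatin arm, which skips the reduction step. At the time of irradiation, measure total cellular platinum in both lines, plus intact conjugate and released ligand by LC-MS. Attribute the lost sensitisation to the missing target only if uptake and release are similar.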